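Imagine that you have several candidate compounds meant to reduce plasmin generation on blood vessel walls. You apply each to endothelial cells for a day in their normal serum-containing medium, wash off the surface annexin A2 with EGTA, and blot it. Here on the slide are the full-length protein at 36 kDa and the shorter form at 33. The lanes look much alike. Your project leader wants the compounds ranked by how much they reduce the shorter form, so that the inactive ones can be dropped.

Before you drop anything, ask what makes that band. In serum, much of it can come from a chymotrypsin-like enzyme, probably carried by the serum itself. Plasmin cuts only about five residues away. You could block plasmin completely and barely change the picture.

So first calibrate the assay with four treatments: nothing, 0.66 micromolar α2-antiplasmin, 30 micromolar fresh chymostatin, and both, all present from the start. Do this on unstripped cells and on cells recovering from EGTA stripping, where plasmin shows more clearly. Use a C-terminal antibody, with stripped-cell lysate marking full length.

Watch the shapes. Antiplasmin may merely sharpen the fragment. Chymostatin may shift it and uncover another near 31 kilodaltons. Expect to need both before nearly everything runs at 36.

If that holds, retest your compounds with chymostatin in every well, taking the double treatment as your benchmark for full protection. Confirm the ranking with a direct plasmin assay. Our evidence is qualitative and limited to one endothelial line, and in monocytes plasmin may dominate, so calibrate each new system.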